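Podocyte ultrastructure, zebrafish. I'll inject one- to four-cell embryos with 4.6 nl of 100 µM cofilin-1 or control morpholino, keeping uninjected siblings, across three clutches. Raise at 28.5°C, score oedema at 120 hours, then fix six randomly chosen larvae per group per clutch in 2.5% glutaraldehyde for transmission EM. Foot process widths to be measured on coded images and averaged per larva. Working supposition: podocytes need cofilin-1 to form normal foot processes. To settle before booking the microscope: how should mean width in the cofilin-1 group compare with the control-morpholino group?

Cofilin-1 turns over the actin that shapes foot processes, so on this supposition its loss should leave them broad and flattened. Could morpholino toxicity do the same? The dose is roughly 4 ng, which is moderate, but oedema is a common off-target effect, and the control oligo cannot reveal sequence-specific damage. Such damage would also tend to widen the processes, so it leaves the predicted direction unchanged, although attributing the widening to cofilin-1 will take an mRNA rescue or a matching mutant. I'll compare the 18 larval means per group, with clutch as a block. Mean width should be greater in the cofilin-1 group, with control-morpholino larvae resembling their uninjected siblings.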